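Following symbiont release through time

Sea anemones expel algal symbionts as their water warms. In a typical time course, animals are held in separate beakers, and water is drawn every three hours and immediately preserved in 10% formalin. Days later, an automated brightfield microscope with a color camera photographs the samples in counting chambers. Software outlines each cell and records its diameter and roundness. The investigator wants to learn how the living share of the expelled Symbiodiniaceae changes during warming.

Stain the preserved samples with trypan blue before imaging them. Symbionts that were living when the formalin was added reportedly remain golden-brown, while those that had already died admit the dye. Roundness cannot supply this distinction, since a dead cell may keep its outline.

Disperse clumps for about five seconds in a hood, and sieve through 120 µm and 20 µm mesh. Add two volumes of 0.4% dye to three of filtrate. Stagger the additions so that every chamber is photographed at five minutes under identical lighting. Select round objects of 6–12 µm, verify a pyrenoid or accumulation body by eye, and compute brown/(brown + blue) for each anemone at each time.

Set the color threshold with healthy and heat-killed symbionts, fixed and stored like the samples, and test it on known mixtures. This check matters because support for the technique is slender and does not cover other fixatives, other organisms or prolonged storage. Resort to intactness only if the controls remain indistinguishable. Measuring growth requires unfixed cells.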